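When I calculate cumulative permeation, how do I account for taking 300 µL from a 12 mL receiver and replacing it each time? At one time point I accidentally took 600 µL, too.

Add back the drug removed in all earlier samples. The cumulative amount at any time point is the current concentration multiplied by 12 mL, plus the sum of each previous concentration multiplied by the volume withdrawn at that time. Don't add the current sample, because its drug is already counted in the 12 mL.

The 600 µL sample is no problem, provided you replaced it with 600 µL. Use 0.6 mL for that withdrawal and 0.3 mL for the others. It only affects the correction at later time points.

For example, suppose you measure 10, 20 and 30 µg/mL, and the second sample was the large one. The first amount is 10 × 12 = 120 µg. The second is (20 × 12) + (10 × 0.3) = 243 µg. The third is (30 × 12) + (10 × 0.3) + (20 × 0.6) = 375 µg.

If you only replaced 300 µL that time, still count 0.6 mL as removed, but use 11.7 mL as the receiver volume for later points until it was topped up. Check that cell's profile for flattening, in case air got under the skin.

In your spreadsheet, give withdrawn volume its own column and keep a running total of drug removed. Correct for any assay dilution first, and divide by the exposed area for µg/cm².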